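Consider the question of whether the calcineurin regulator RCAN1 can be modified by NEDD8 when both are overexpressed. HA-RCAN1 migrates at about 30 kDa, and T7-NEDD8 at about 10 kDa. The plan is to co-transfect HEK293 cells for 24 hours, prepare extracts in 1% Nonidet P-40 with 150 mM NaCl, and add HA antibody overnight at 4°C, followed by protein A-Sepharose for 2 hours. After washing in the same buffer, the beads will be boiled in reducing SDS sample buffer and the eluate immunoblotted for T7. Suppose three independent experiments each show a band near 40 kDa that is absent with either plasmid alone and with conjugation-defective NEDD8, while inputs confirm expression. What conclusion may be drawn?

Let's follow an RCAN1 molecule. For a day it sits amid excess NEDD8, which at these levels can be activated by the ubiquitin machinery as well as its own. That limits what we can say about the enzymes, but either route gives real attachment.

Next it spends a night in cold, mild detergent. Dilution and ATP depletion make new conjugation unlikely, while deneddylases may remain active. We would therefore expect the wait to weaken a true band.

It also keeps some binding partners, so could the T7 signal belong to one of them? Boiling in reducing SDS releases noncovalently bound NEDD8 and thioester-linked NEDD8, which would run near 10 kDa. An impostor would have to be a neddylated partner that also happens to be about 30 kDa. That is possible, but much less economical than RCAN1 itself, and the single-plasmid controls exclude antibody chains and simple bead binding.

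We can reasonably conclude that RCAN1 is covalently modified, most likely by one NEDD8, when both are overexpressed in HEK293 cells. The size fits, and the band requires conjugation-competent NEDD8. Immunoprecipitation after hot SDS lysis would tighten the assignment, while endogenous modification and the responsible enzymes remain separate questions.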